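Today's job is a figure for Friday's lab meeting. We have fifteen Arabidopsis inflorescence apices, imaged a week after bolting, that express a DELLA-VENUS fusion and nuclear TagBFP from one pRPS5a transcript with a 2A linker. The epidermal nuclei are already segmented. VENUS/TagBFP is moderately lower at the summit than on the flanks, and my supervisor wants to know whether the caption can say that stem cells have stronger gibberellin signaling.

I cannot write that yet. Even without a degron, pRPS5a-driven VENUS-2A-TagBFP gives a lower ratio at the center, so our dip could overstate signaling. I need a matched nondegradable line imaged identically. I will calculate each plant's center/periphery ratio of VENUS/TagBFP, divide the sensor mean by the control mean, and bootstrap plants from both lines. Only a quotient convincingly below one supports stronger central signaling. Real signal may coexist with the artifact, so Friday's caption will describe the dip and leave its meaning open.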